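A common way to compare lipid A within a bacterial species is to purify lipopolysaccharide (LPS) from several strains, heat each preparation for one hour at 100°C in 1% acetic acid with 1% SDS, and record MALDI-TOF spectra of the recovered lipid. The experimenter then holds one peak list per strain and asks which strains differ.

Peaks come almost entirely from cleaved molecules, so a spectrum cannot reveal how much LPS stayed intact. That share can vary within a species, leaving an unrepresentative sample. Cleavage therefore needs its own measurement for every new strain: silver-stain a gel of equal treated and untreated loads, and look for loss of the O-antigen ladder. If it survives, raise acid and SDS to 2%, then 4%, sampling hourly for four hours. Because stronger treatment can damage lipid A, adopt the gentlest successful condition and confirm its spectrum by a second hydrolysis method.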